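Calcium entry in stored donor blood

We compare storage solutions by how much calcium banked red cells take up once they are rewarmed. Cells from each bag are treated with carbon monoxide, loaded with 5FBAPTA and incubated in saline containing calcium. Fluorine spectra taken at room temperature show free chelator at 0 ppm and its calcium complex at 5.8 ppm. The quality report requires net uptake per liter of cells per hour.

Those two peaks give too low an answer. Roughly a third of the chelated calcium appears to be in a protein-bound complex whose signal flattens into the baseline at 20 °C.

1. Wash starting and final samples in calcium-free saline. This removes leaked chelator, which interferes near 5.5 ppm, and outside calcium, which would bind after lysis.
2. Freeze and thaw the cells, because the missing signal is clearer in lysates.
3. Record fully relaxed spectra at 37 °C, where it emerges near 7.3 ppm.
4. Fit the free (F), calcium-bound (B) and broad protein-associated (P) areas. Inspect the baseline correction, which can erase P.
5. Calculate f = (B + P)/(F + B + P). P belongs in the numerator because it carries calcium.
6. Spike with a known amount of the chelator's potassium salt to obtain C, total chelator per liter of cells.
7. Report the change in f × C per hour alongside matched controls.

Measure P for every bag, since its assignment is indirect and its share is only roughly known.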